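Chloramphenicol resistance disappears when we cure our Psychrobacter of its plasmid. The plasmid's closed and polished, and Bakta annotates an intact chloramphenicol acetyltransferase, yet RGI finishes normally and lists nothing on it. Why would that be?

Most likely your enzyme scores below RGI's gene-specific bitscore cutoff. It may be divergent, but a tight cutoff can exclude even a nearly identical variant. By default, RGI reports only Perfect and Strict hits against CARD, which leans towards clinical organisms, whereas Bakta draws on much broader protein collections.

Rerun with --include_loose and look at that locus, comparing its bitscore with the cutoff. Most Loose hits are noise, so judge yours by identity and coverage, and cross-check with ResFinder or AMRFinderPlus. If nothing appears in RGI, submit Bakta's translation in protein mode. A hit there points to gene calling, which can suffer on a small plasmid analysed alone, so use --low_quality or include the chromosome. If it's still blank, run a known catA1 to check the installation and database, and try InterProScan on your protein.

The curing result already makes this gene a good candidate. To confirm it, clone it with its promoter into the cured strain or susceptible E. coli, using a vector without a chloramphenicol marker, and compare MICs against the empty vector.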